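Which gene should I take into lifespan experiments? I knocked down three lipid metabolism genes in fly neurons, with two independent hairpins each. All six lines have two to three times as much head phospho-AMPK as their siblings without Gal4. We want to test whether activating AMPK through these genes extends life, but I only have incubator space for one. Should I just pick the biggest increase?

Hold off on choosing until you have blotted all six beside flies in which the same driver expresses a GFP or luciferase hairpin. Neuronal hairpin expression can give an increase as large as yours with no target at all. Siblings lacking Gal4 cannot reveal that, and two hairpins can agree because both produce it. You could spend months on a gene with no connection to AMPK.

Match the control's vector, hairpin type, landing site and background as closely as you can. Include a couple of driven hairpins against unrelated genes, plus driver-only and undriven flies. Grow them together and share gels, probing for phosphorylated AMPK, total AMPK and a loading control.

Then rank candidates by knockdown signal divided by non-targeting signal, testing that ratio and giving its confidence interval. Choose one that clearly exceeds the spread of control hairpins, and confirm it with a mutant or tissue-specific CRISPR. The artifact has had little independent replication, so trust your own baseline over my round numbers. If nothing clears it, these blots give you no grounds for choosing, although they don't rule the genes out.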